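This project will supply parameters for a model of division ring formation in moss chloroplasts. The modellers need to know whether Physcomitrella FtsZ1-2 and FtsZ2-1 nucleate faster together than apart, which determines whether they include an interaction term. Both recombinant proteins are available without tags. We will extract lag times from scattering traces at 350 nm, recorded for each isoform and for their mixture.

The tempting first choice is a stroma-like buffer, since the model describes a chloroplast. However, both isoforms aggregate near neutral pH, and extra KCl also precipitates them. Lag times fitted under those conditions could describe clumping.

We will therefore fit only traces collected in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, at 25 °C with 5 mM GTP. Because support for these conditions is limited, each batch must remain soluble after centrifugation and show filaments by negative staining only when given GTP.

The primary comparison will set 7.5 µM of each isoform against a mixture containing 3.75 µM of each. Holding total protein constant prevents a concentration effect from passing as synergy. Lag will be the time at which the steepest tangent crosses the baseline. Amplitudes will not be treated as polymer mass, because FtsZ2-1 scatters more strongly.

A reproducibly shorter lag in the mixture will support an interaction term. All parameters will be labelled as pH 10 values that may differ inside chloroplasts.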